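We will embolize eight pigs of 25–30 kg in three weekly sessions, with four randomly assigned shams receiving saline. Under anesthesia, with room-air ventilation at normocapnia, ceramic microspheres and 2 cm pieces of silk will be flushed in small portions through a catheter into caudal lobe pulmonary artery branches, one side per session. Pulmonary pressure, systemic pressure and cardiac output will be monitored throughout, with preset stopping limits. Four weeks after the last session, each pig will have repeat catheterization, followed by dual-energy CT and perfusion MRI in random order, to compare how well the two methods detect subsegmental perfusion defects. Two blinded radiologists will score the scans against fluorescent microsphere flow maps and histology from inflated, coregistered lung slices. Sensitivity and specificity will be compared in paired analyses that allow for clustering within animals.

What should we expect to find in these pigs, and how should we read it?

These pigs will probably have patchy caudal perfusion defects, with organized thrombus and inflammation around the silk. Resting pulmonary pressure may be normal or only mildly raised, since much of the vascular bed remains open. That would not undermine a detection study. Random scan order balances contrast carryover and time under anesthesia, the shams reveal defects due to dependent atelectasis, and the analysis already allows for clustering.

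My larger concern is that the scans and their reference may not measure the same blood. Fluorescent microspheres injected on the venous side map pulmonary arterial flow. After four to six weeks of obstruction, however, the embolized regions are likely to have gained bronchial collaterals, which deliver contrast a few seconds later. Time-resolved MRI can isolate the pulmonary first pass, whereas a single CT acquisition counts whatever iodine has arrived. A truly obstructed region could therefore enhance and be scored as a CT miss. I am fairly confident that collaterals will form, but less sure how much they will contribute at your scan delay.

The embolized lungs also contain ceramic, which the shams lack. Depending on its composition and packing, it could register as iodine and mask a defect, or appear as dense specks that show a blinded reader where to look. Either would alter CT's apparent accuracy for a reason that does not apply to patients.

I would proceed, adding an unenhanced dual-energy scan to identify ceramic signal and acquiring the enhanced CT in both a tightly timed pulmonary arterial phase and a delayed phase. Use the early phase against first-pass MRI for the main comparison, and check whether the result holds without regions containing visible ceramic. Where microsphere flow is low but iodine arrives late, the best reading is persistent obstruction with collateral supply.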